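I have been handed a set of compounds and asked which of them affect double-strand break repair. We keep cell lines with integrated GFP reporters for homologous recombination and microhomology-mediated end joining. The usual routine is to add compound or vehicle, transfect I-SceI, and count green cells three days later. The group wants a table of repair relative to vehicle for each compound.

That ratio assumes each compound leaves background fluorescence alone. If one turns cells green by itself, the gain could cancel a real loss of repair, and neither replicates nor transfection normalization would expose it.

So my first job is to run vehicle and every compound with and without I-SceI, in each line, at matched dose and duration. I will read the no-nuclease wells first. Evidence for this artifact is narrow, and many compounds may be clean. Where background holds steady, I can keep the usual ratio.

Where it rises appreciably against the I-SceI signal, I will mark the entry as confounded. Subtraction is only rough, since the signals may not add. I will remeasure with non-replicating reporter plasmids cut in vitro, pretreating for two hours, cotransfecting a marker, and reading at 24 hours with a cell cycle check. Each treatment also gets parallel intact plasmids to correct for expression effects.

F is positive count times mean intensity for the reporter, divided by that product for the marker. I will compare 100 × F(cut)/F(intact) between compound and vehicle, remembering that plasmids cannot prove what happens at chromosomal breaks.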